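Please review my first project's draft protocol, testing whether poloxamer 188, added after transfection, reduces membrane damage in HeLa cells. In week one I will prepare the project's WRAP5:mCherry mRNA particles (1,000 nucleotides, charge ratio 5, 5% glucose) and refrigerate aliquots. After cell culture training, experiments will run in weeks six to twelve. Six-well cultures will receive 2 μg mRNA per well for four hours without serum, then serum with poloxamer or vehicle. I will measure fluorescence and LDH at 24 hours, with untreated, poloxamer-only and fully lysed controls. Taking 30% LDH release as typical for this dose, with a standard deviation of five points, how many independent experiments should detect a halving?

A halving from 30% to 15% is three standard deviations. Provided the five points describe variation between independent experiments, a two-sided t test at the 5% level has just under 80% power with three per group and over 90% with four. That calculation holds only if the particles deliver the assumed injury each time.

Two micrograms of mRNA contains about 6 nmol of phosphate. At charge ratio 5, with about five charges per peptide, each well receives roughly 6 nmol of WRAP5, or 3–6 μM in 1–2 mL. Membrane damage is plausible at that concentration of amphipathic peptide, and will depend on how much is free or well dispersed. Serum LDH and effects of poloxamer alone are covered by the controls. LDH released in the first four hours precedes treatment, so discarding it with the medium does not bias the comparison.

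The much longer timescale is storage. Particles made in week one will be five to eleven weeks old when used, or about 50,000 to 110,000 minutes. One cut can inactivate a 1,000-nucleotide message, so a cleavage rate of only one in a hundred million per bond per minute would destroy about 40–65% of it. That rate is illustrative, and peptide binding may be protective, but it shows how exceptional stability must be when glucose offers neither buffering nor protection from RNases. These noncovalent particles also have weeks to aggregate or adsorb to the tube, changing the peptide dose that drives LDH release. If damage fell to 15%, a halving would be only 1.5 standard deviations and need about nine experiments. Same-day vehicle controls would preserve a fair comparison, but could not restore the lost power.

The size of any deterioration is uncertain, but ageing is a real risk to both readouts, and mixing new particles takes under an hour. The plan should be four independent experiments, each using particles prepared that day from mRNA aliquots kept at −80 °C, in place of the refrigerated week-one batch.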